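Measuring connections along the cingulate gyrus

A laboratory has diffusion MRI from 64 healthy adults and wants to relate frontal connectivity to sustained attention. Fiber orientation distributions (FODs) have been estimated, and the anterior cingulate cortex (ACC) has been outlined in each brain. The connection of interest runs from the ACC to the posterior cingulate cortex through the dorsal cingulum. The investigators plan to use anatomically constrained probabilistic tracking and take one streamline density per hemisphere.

The standard procedure is appropriate. Seed the ACC, track through the unmodified FODs, and retain streamlines that follow the cingulum to the posterior cingulate cortex. Use identical settings for everyone, and inspect the trajectories before calculating densities.

ACC tracking does need extra care when the target is the insula or ventrolateral prefrontal cortex. Fibers bound for those areas travel laterally across the cingulum, forceps minor and anterior thalamic radiation. These large anterior–posterior bundles dominate the FODs and divert streamlines, so a real pathway can appear absent. The remedy is to divide each direction's amplitude in the crossing region by its standard deviation across aligned participants, and then track again. This favors weak but consistent orientations, although it remains untested with multi-tissue deconvolution.

Here, however, the connection lies within the dorsal cingulum. The dominant orientation is the very one that the investigators want to follow, and no weak lateral crossing has to be recovered. Reweighting could draw streamlines away from the correct route, so the laboratory should proceed as planned.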